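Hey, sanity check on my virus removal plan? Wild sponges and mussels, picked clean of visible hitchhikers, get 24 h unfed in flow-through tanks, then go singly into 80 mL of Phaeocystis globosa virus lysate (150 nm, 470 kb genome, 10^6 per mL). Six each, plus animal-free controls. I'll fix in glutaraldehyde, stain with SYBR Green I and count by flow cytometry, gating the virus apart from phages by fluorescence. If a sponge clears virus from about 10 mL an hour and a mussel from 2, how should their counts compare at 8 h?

The main thing I'd wonder about with wild animals is what they release into the water. Even after cleaning, they can shed phages, bacteria and debris that take up SYBR Green, which could mask removal in a total virus count. To affect your result, though, that material would have to land in your virus gate at something like 10^5 particles per mL. A 470 kb genome is roughly ten times that of a typical phage, so your virus forms a distinctly brighter cluster, while bacteria generally show more fluorescence and scatter still. With that gate and a day of flushing, I wouldn't expect shedding to change the comparison.

As the animals return cleared water to the same pot, counts fall exponentially, and the fraction left is exp(−clearance × time/volume). Over 8 h, a sponge clears 80 mL, or one pot volume, leaving exp(−1), about 37%. A mussel clears 16 mL, or a fifth of the volume, leaving exp(−0.2), about 82%. Your animal-free pots will account for any background loss.

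So if the controls hold near 10^6 per mL, expect roughly 3.7 × 10^5 per mL with sponges and 8.2 × 10^5 with mussels. The sponge counts should be a little under half the mussel counts at 8 h.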